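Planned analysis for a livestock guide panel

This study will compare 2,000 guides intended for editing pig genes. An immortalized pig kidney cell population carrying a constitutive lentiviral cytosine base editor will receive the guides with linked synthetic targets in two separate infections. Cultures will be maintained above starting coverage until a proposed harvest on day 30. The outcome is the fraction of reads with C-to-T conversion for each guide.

The proposed harvest follows 30 days of growth with the editor always on. In pooled human leukemia cells expressing such editors, average editing and replicate agreement fall from about three weeks despite maintained coverage. Whether pig cells do the same is unsettled, so we will treat a decline as a risk and days 10–17 as a starting window.

Pellets will be frozen every three or four days, including days 10, 14 and 17. We will first sequence both replicates from days 14 and 30, comparing mean editing and replicate correlation at positions 4–8. The endpoint alone could not reveal a decline. Day 30 will be retained if both measures hold.

The budget will assume that at least one falls. In that event, we will sequence the remaining pellets, identify the days that agree, and exclude the deteriorating harvests. Guides below 100 reads in any retained sample will be removed. We will sum reads over the stable days within each replicate, recheck agreement, and rank the panel on the two replicates' combined counts.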